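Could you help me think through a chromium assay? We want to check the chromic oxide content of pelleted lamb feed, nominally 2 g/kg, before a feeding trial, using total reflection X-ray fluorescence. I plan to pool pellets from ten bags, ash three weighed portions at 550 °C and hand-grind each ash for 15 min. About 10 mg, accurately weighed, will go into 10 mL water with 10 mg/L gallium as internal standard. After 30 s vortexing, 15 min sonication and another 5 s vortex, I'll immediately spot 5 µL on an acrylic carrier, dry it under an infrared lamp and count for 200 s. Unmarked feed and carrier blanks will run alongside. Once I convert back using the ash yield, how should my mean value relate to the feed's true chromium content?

Chromic oxide is 68.4% chromium and is not lost at 550 °C. Assuming roughly 7% ash, your suspension will hold about 20 mg/L chromium, well matched to the gallium. Each spot carries only 5 µg of ash, so absorption should be slight.

Could settling or clumping make such a small droplet unrepresentative? Dissolved gallium would not correct for that, but it would take coarse grains or a long wait. Pigment-grade chromic oxide is around a micrometre across, so each droplet should contain tens of thousands of particles, sinking at a few micrometres per second. Even 10 µm ash grains fall only about 0.1 mm per second. Grinding and sonication break up the clumps, and spotting straight after vortexing leaves too little time for settling to matter.

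Your blank-corrected mean should therefore be close to the true chromium content, roughly within 5 to 10%. For correctly mixed feed, expect about 1.37 g chromium per kg, which you multiply by 1.46 to compare with the nominal 2 g/kg of oxide.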